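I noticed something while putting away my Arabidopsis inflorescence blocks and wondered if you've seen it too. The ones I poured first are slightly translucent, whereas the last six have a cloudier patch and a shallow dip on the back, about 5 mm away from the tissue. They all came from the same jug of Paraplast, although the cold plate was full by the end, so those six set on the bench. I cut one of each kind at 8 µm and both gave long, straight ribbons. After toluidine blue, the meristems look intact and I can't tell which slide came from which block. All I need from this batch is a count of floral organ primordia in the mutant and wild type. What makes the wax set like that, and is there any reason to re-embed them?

That's normal for paraffin that has cooled slowly, and there is no reason to re-embed. On the bench, the wax had time to grow larger crystals, which scatter more light and look cloudy, while the cold plate gave finer crystals and a more translucent block. Wax also contracts as it solidifies, so the last part to set sinks and leaves a dip.

Your patches are well clear of the tissue, and you have already done the test that matters: both kinds ribbon well and give intact meristems. Primordium counts won't be affected, and remelting would only risk losing the orientation.

Carry on at 8 µm, keeping complete serial ribbons through each apex so that you can follow each primordium and count it only once. If a dip ever makes a block rock in the holder, level it with a little molten wax.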